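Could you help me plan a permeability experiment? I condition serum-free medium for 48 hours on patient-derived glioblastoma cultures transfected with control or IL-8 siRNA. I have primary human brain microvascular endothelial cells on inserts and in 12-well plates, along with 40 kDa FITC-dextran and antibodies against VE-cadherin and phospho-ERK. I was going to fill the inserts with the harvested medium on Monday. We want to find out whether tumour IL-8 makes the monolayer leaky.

Use Monday to find out how far the medium needs diluting. Glioblastoma medium can remain active even at 1:50. Used as harvested, it may give maximal leakage despite a good knockdown, probably because residual IL-8 and factors such as VEGF are enough to saturate the cells.

1. Measure IL-8 by ELISA, confirming its loss with several independent siRNAs.
2. Apply control medium at full strength, 1:5, 1:20, 1:50 and 1:100, alongside a serum-free baseline. Keep diluting until the response declines, and include knockdown medium if you can spare it.
3. For each readout separately, select a dilution giving slightly less than the plateau response and much more than baseline. Settle this before the independent replicates. It is the choice that matters most.
4. Prepare both media at that dilution in serum-free medium. Your starting candidate is 1:20, meaning 50 µL plus 950 µL per plate well, scaled for inserts. Remove all the starvation medium and add the warmed mixture.
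5. Read dextran passage, using 1 mg/mL, after about an hour of treatment. Lyse for phospho-ERK at 5 minutes. Fix cells for VE-cadherin at 5–15 minutes, because junctions can largely recover by 30.
6. Test for rescue by topping up diluted knockdown medium with recombinant IL-8 to the level in diluted control medium.
7. Compare knockdown with an IL-8 neutralising antibody and with 200 nM SB225002, given 45 minutes beforehand to block CXCR2. A larger effect of the inhibitor suggests remaining IL-8 or another CXCR2 ligand, such as Gro-α. Some phospho-ERK will probably persist regardless.

The support for 1:20 is narrow, and potency changes with cell density, volume and conditioning time, so let your own curve decide. Publish the dilution together with any full-strength result. Reduced leakage would show that IL-8 contributes at that dose, leaving open whether a tumour requires it.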